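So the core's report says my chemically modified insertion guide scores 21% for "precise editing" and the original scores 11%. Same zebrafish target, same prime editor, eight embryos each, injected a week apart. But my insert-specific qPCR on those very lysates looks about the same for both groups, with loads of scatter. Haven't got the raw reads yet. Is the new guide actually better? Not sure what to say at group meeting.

You can't tell yet. A real doubling is plausible, but guide and injection day are confounded, and eight mosaic embryos per group can easily differ that much.

First ask the core what "precise editing" is divided by. If it is edited reads, the new guide may give cleaner products without producing more correct alleles. Suspect this especially if the modification is an abasic spacer, which in zebrafish tends to reduce scaffold insertions with little or no gain in exact ones. Request per-embryo counts of exact insertions, imperfect insertions, indels and unmodified reads, then plot exact insertions over all aligned reads. That will also reveal whether one or two embryos drive the mean.

The qPCR doesn't settle it. Twofold is only one cycle, easily lost in your scatter, and an insert-specific primer may also amplify insertions carrying extra scaffold bases. Normalise to a nearby amplicon outside the edit, or try ddPCR on the remaining lysate.

For a proper comparison, inject both guides into the same clutch on the same day, with matched doses and one editor batch. Aim for 16 to 24 embryos per guide in each of three clutches.

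At group meeting, I'd say: "The core reports 21% versus 11%, but these are small groups injected on different days, and qPCR is inconclusive. I'm checking whether that means more correct alleles or just fewer byproducts, and repeating side by side."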